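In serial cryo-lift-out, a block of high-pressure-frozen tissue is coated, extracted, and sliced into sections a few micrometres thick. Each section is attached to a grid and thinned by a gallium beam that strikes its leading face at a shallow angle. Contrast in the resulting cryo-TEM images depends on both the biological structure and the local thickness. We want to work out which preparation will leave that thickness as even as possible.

Most people would first polish the leading face gently and then coat it. The reasoning starts well, because a rough face acquires platinum with gaps, the gaps mill unevenly, and thickness streaks extend behind them.

Now apply that reasoning to the polish itself. This beam enters through the top, which slicing has left bare. Irregularities there should likewise extend downstream, grooving the face that is about to be coated. A lower current leaves the entry surface just as unprotected. It follows that each milling direction needs its entry surface covered beforehand, which fixes the order.

1. Cap the tops with organometallic platinum for about 20 seconds, with the grid normal to the injector.
2. Polish the faces through the cap at 30 kV and 1 nA, with the grid normal to the beam.
3. Coat those faces for about 60 seconds at a milling angle near 10°, and then thin.

This mechanism is inferred, and laboratories report mixed outcomes. Test it on one section by looking for a smooth polished face and, in cryo-TEM, an uninterrupted platinum band.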